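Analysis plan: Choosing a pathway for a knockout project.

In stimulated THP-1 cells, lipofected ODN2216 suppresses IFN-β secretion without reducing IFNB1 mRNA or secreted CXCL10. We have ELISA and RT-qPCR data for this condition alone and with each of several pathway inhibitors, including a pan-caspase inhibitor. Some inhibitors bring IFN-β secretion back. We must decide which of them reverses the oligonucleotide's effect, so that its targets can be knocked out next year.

Most people would rank inhibitors by recovered IFN-β, using CXCL10 to confirm that the cells are functioning. That can select the wrong pathway. G-rich DNA can shut down translation and reduce viability while CXCL10 escapes, so we will define the defect before scoring its reversal.

1. We will compare untreated cells, stimulus plus ODN2216, and stimulus plus an equal mass of a control bearing thymines instead of terminal guanines. We will measure viability throughout and use several oligonucleotide batches.

2. Polysome profiles will be the primary outcome. Cultures will receive 100 µg/ml cycloheximide about eight hours after transfection, and cytosolic lysates will be separated on 10–50% sucrose. Reduced polysome absorbance at 254 nm will indicate global shutdown.

3. Four fractions will receive equal foreign RNA before extraction and RT-qPCR. For each endogenous transcript, we will calculate q = 2^(Ct_spike − Ct_target) and report q/Σq per fraction. Movement of IFNB1 toward light fractions and CXCL10 toward heavy ones will indicate escape.

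4. We will check retention by measuring interferon in lysates, with brefeldin A as the positive control. Complexing the stimulus and oligonucleotide separately will test delivery. We will also add cycloheximide at staggered times, since similar losses of both cytokines would argue against CXCL10 simply being made earlier.

5. Every inhibitor will be assessed for IFNB1 mRNA and global synthesis. At about six hours, we will pulse with 1 µg/ml puromycin for ten minutes and normalize the puromycin immunoblot to total protein staining. Caspase inhibition can restore secretion by greatly raising the mRNA while translation and viability stay impaired.

6. Only inhibitors that restore translation will count as reversing a shutdown, and we will confirm them on gradients. If translation was never reduced, we will investigate secretion, stability and assay interference instead.

The sensor and escape mechanism are unknown, as is whether shutdown precedes cell death. Any chosen target will therefore remain provisional.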